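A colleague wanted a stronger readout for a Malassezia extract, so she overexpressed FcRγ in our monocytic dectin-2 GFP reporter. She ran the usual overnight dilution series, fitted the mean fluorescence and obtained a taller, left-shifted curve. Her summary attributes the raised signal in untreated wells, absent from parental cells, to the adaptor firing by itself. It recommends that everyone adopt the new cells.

Neither conclusion follows yet. The sensitized receptor is more likely detecting the culture's own glycans, although evidence for this is limited to one line. She should culture cells for about 48 hours in 25 mM mannose, 25 mM galactose or plain medium, letting old GFP clear, then measure after 16 hours of mock stimulation. Mannose-specific dimming that spares an unrelated pathway supports recognition. Fitted means also hide scatter, so brighter cells with a lower EC50 may transmit less information. Before anyone switches, she should compare channel capacities, the maximum mutual information between dose and single-cell GFP.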